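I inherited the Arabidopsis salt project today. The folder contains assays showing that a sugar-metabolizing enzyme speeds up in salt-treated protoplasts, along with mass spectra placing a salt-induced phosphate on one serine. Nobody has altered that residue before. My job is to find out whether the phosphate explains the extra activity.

My first impulse is to order alanine primers. But if alanine wrecks the enzyme, salt will do nothing, and I will mistake damage for lost regulation. Mammalian PLD1 is the warning here. Alanine at Ser-505 reportedly leaves no basal lipase activity, so the useful mutant is S505Q, which cannot be phosphorylated there yet still works. One site tells me little about a plant protein, so I will make alanine and glutamine together.

I need untreated protoplasts carrying each mutant, wild type or empty vector, with blots confirming equal expression. For each mutant I will calculate (mutant − vector)/(wild type − vector), because native enzyme could otherwise disguise a dead construct. I will keep whichever is near one, given replicate scatter, however little it resembles serine.

Salt comes after that decision. A lost rise will support the hypothesis if the kinase still switches on and the mutant's phosphorylation drops. If both mutants are weak at rest, I cannot answer the question with them, and I should consider whether resting activity itself needs the phosphate.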